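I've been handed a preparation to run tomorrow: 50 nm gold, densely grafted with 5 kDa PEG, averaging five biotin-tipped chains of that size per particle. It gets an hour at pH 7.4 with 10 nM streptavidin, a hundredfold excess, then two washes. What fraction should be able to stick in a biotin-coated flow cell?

The binding groups have no clearance above their neighbours, and hemmed-in sites can stay vacant with plenty of binder nearby. That's probably why some antibody fragments recognise separate HIV envelope subunits but not the closed cluster of three. Here plain PEG would do the hemming in, so far fewer particles will stick than affinity suggests, and I might fault the flow cell.

For this coating, association is only around 10²–10³ M⁻¹s⁻¹, probably owing to burial. That gives at best about 0.2 proteins per particle, so I expect fewer than a fifth to be capable of sticking. I'll ask for a 3 kDa background under the 5 kDa tethers, load at 170 nM, and verify the initial capture rate against a portion saturated at 1,700 nM, with particle concentrations matched.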